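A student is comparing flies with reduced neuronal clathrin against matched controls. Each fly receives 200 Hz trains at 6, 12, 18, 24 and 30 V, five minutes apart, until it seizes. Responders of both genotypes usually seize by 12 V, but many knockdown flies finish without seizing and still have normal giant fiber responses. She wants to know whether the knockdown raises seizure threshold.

**1. Why is the usual scoring of non-seizers as "above 30 V" unsafe?**

It assumes failed trains change nothing. Limited evidence suggests they can suppress later seizures despite the rests, and unequally across genotypes.

**2. What should she run next?**

She should randomize fresh flies of each genotype to the original ladder or to just 24 and 30 V, then compare the fractions seizing.

**3. How should she interpret those fractions?**

Fixed thresholds predict matching fractions across schedules. Resistance under both supports lower baseline susceptibility, while resistance that disappears with the higher start suggests protection by earlier trains.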